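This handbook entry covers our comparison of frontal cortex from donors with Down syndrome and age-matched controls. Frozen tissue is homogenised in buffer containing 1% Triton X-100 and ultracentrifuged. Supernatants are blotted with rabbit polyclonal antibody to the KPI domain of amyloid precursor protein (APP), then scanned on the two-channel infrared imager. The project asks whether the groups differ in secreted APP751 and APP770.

A hurried total of the 100–130 kDa bands could count an unidentified protein and uncleaved APP as secreted product.

1. Co-stain pooled extract from a 7.5% gel with anti-KPI and mouse cleavage-specific anti-sAPPα, and stain parallel lanes for sAPPβ. Anti-KPI can show a 100 kDa band that both other antibodies miss, perhaps APLP2 or immature APP. Supporting evidence is sparse, so check each new antiserum.
2. Find the KPI band overlapping the upper sAPPα band. The lower sAPPα band is no guide, because its parent, APP695, lacks KPI.
3. Measure only that KPI band, stopping a fixed-size box at the trough above 100 kDa. Take background away from both bands, and record the lower one separately so it cannot distort the comparison.
4. Decide how to treat merged bands before unblinding, to avoid biased exclusions.
5. Normalise to loading and report "APP-KPI immunoreactivity", because Triton supernatants retain full-length APP that overlaps the secreted forms.
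6. Assess secretion from each cleavage-specific antibody's upper band, since anti-KPI cannot tell whether cleavage has occurred.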